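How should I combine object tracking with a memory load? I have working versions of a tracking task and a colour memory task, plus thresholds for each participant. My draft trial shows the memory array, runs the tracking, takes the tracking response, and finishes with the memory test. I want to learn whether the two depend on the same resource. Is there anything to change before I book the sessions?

Yes, change the timeline. Your memory items wait through the entire tracking task, and participants may give that inner task precedence. This often produces a memory deficit with apparently intact tracking, even when a resource is shared. Your thresholds don't protect you, nor does taking the tracking answer first. That answer can also disrupt the memory report.

Use this sequence instead:

1. Present the array and ring the targets in one display lasting about 1.2 seconds.
2. Remove the rings, whiten the memory items and move the dots.
3. Stop, then simultaneously ring one dot and restore the colours, changing one on half the trials.
4. Only now, randomly ask either "Was it a target?" or "Did a colour change?"

Add visually identical single-task blocks, keeping accuracy around 75%. Gather roughly 250 responses per task and load from each person, and take single minus dual log odds correct as the cost.

This hasn't been tested widely, so see whether your participants agree in direction. Also, joint onset may add encoding competition, so mutual costs don't establish shared storage.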